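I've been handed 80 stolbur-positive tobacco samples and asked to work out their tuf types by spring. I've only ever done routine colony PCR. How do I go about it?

I'd amplify tuf by nested PCR and Sanger sequence the products. Nested PCR is just two ordinary PCRs, with the first product as template for the second, and 80 samples should take about a month. If you've been given leaves, first extract DNA from the midribs with CTAB or a plant kit.

Order fTuf1/rTuf1 for round one and fTufAY/rTufAY for round two (Schneider and colleagues, 1997), plus fusAF1, fusAF2 and tufBR1 as a backup, and ask a phytoplasma lab for tuf-a, tuf-b and tuf-d reference DNA. Use 25 µL reactions with ordinary Taq mix, 0.4 µM of each primer and 1 to 2 µL of DNA, about 20 to 50 ng. Start with 94 °C for 3 minutes, then 35 cycles of 94 °C for 30 seconds, annealing for 30 seconds and 72 °C for 75 seconds. Try annealing at 45 to 50 °C in round one and 53 to 55 °C in round two, using 1 µL of a 1:30 dilution of the first product. Expect about 940 bp, often visible only after round two.

The main new risk is carryover. Prepare mixes away from PCR products, use filter tips, spin tubes before opening, and take a water blank for every ten or so samples through both rounds. Try eight samples plus controls first. For failures, dilute the DNA 1:10, since tobacco extracts often inhibit PCR. If bands stay weak or absent, run the extract with fusAF1/tufBR1 followed by fusAF2/tufBR1, then re-extract if necessary. These primers recover many beet infections that the standard ones miss. Tobacco may differ, so try a few first, setting annealing with a gradient on a known positive.

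Have the products cleaned and sequenced with both second-round primers, and align them with GenBank references for tuf-a, tuf-b1, tuf-b2 and tuf-d. These differ by very few bases, so check those positions in the traces, where double peaks may indicate mixed infection. Types a and b2 are generally associated with nettle, and b1 with bindweed.

If money is tight, digest 10 µL of product with 5 units of HpaII for two hours at 37 °C. This separates a from b, but d would pass as b, so also digest a separate aliquot with TaiI at 65 °C. Run both on 8% polyacrylamide (2.5% agarose will do for HpaII) beside references amplified with the same primers. You still need sequencing to distinguish b1 from b2.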